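Dear student,

Someone preparing DNA for Nanopore sequencing would naturally assume that a dilute extract just calls for a larger volume. But one common elution buffer reportedly inhibits the preparation, possibly through its azide, so a smaller volume can work better.

Vaccine analysts meet something similar. The preservative thimerosal follows their sample onto an antibody plate and reduces the signal, perhaps by damaging reagents. In their inverse assay, that can exaggerate potency. Both reactions are disturbed by an ingredient nobody meant to test.

Now consider your survey.

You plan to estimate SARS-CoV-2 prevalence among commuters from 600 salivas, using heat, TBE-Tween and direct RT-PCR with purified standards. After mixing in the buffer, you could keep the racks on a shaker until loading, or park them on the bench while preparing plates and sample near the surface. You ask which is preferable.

Your choice governs how much extraneous material accompanies the target, and such material can stifle a reaction without touching its standards. The shaker keeps particles suspended, and they are probably your azide or thimerosal. Your error would run downward, with weak positives lost and prevalence underestimated. Unlike a vaccine formulation, each saliva is different, so one matched standard won't fix it.

Use the bench. Resuspension can increase threshold cycles enough to give false negatives, so allow at least five undisturbed minutes and take 5 µL clear of the sediment. This hasn't held everywhere, so try both ways on a few dozen individually spiked salivas. Some settled specimens will probably still lose viral signal despite normal human RNase P, so report the spike failure rate beside the prevalence, noting that real infections, especially those weaker than your spike, may be missed more often.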